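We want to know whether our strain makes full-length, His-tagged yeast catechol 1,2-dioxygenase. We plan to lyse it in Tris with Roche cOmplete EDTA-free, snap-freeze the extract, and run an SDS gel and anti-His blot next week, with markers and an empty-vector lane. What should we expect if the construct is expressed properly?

Cross-reacting host proteins would worry most people, but the empty-vector lane will identify them. The subtler issue is using preserved material in place of fresh, since function can vanish while substance remains. Membranes made from frozen cell vesicles can still bind virus yet fail to fuse with it, possibly because they assemble badly.

Here, freezing can destroy activity, and the cocktail alone can nearly eliminate it, by an unknown route. An activity test would therefore need fresh, inhibitor-free lysate.

But those losses mislead only when the readout requires working enzyme. You are measuring chain length, and SDS unfolds the protein anyway. Keep the tablets, freeze as planned, and expect a band near the predicted mass, including the tag.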